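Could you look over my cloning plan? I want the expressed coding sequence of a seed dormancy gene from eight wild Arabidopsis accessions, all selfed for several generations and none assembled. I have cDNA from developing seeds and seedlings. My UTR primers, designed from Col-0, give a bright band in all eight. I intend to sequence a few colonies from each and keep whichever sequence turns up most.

Add a second forward primer for all eight accessions before you pick any colonies. A homozygous plant can carry duplicated first exons with different 5′ UTRs, and one primer may amplify the minor transcript so well that it wins your vote. Bright bands cannot exclude this.

Check Col-0 for extra exon copies, looking many kilobases upstream. Choose non-overlapping 5′ UTR sites, one close to the start codon and one more distant, and run each separately against your 3′ UTR primer. Handle seeds and seedlings separately, clone every product size, and read about twelve colonies per reaction.

Compare the tallies, classifying clones by UTR and coding sequence jointly, and check lone variants against the other reaction. Keep a single sequence when both primers back it and only splice variants recur beside it. In any other case, sequence the genomic region, upstream DNA included, and report each confirmed form with its copy or allele. Use 5′ RACE from a shared exon if you need their proportions.

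How often primers reverse a majority is unknown, and even two can overlook a divergent copy.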